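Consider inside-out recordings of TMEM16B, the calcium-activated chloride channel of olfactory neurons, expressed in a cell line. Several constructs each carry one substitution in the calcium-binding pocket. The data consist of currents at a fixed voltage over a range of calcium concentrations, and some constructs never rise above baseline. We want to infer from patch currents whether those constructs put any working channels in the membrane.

The natural first move is to add more calcium. To see its weakness, write the current as I = NiP/[1 + (K/c)^h]. Here N counts working channels, i is unitary current, P is maximal open probability, K is the EC50, c is concentration and h is the Hill coefficient.

A mutation multiplies the wildtype value K₀ by a factor f that differs between ions. When fK₀ greatly exceeds c, I ≈ NiP(c/(fK₀))^h, which approaches zero even if N is large. Since K₀ does not predict f, and f can reach many thousands, we should seek the usable activator with the smallest f.

In mouse TMEM16A, cadmium's K₀ is about a thousand times calcium's, but its f stays modest without any introduced cysteine. It therefore opens mutants that 10 mM calcium or strontium cannot.

For TMEM16B this needs checking, since cadmium blocks some channels. Titrate chemically different ions on wildtype and the weakest mutants, taking cadmium from 10 µM to 10 mM without chelators. Apply the least affected activator after each calcium series. A reversible current absent from untransfected patches implies N > 0, whereas no current leaves N undetermined.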